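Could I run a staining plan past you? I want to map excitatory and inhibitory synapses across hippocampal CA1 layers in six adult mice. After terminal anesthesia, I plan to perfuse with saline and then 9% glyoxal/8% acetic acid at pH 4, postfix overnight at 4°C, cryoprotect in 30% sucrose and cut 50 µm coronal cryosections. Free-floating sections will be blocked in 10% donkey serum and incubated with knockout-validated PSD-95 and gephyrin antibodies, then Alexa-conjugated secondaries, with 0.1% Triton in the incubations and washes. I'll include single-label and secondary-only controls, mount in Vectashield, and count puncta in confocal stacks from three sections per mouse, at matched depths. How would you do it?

Your fixative is the step most likely to raise eyebrows, since acid can damage epitopes and glyoxal can leave tissue softer than formaldehyde does. Here, though, the chemistry suits the targets. PSD-95 and gephyrin sit in dense scaffolds where formaldehyde crosslinking often restricts antibody access, and acidic glyoxal tends to leave them more accessible. You have no fluorescent protein for the acid to quench, and overnight postfixation followed by sucrose should give workable 50 µm sections. I see no reason to add antigen retrieval.

Continuous Triton exposure could extract lipids and poorly fixed proteins, but these scaffolds are comparatively resistant to detergent, and 0.1% helps antibodies enter the tissue. Some penetration gradient may remain, which your matched depths address. Freezing could distort fine structure, although 30% sucrose should protect it adequately at confocal resolution.

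If either primary was raised in mouse, the secondary could detect endogenous IgG, which donkey serum would not block. Saline perfusion removes much of that, and your secondary-only sections will reveal the remainder. The single-label controls cover bleed-through and cross-reactivity. Knockout validation may have used another fixative, but it still makes widespread off-target puncta unlikely.

The mountant also interacts with the dyes. Vectashield can dim Alexa Fluor 647, which could push small puncta below threshold. However, you haven't specified that dye, two targets fit comfortably in the usual green and red channels, and your single-label sections will show whether the signal is adequate. Its refractive index mismatch with immersion oil should affect layers similarly at matched depths. Finally, these markers identify postsynaptic specializations, so the counts are a proxy for synapses, which is reasonable for a laminar map.

I'd go ahead as planned. I'm fairly confident that the fixation, staining and controls suit these two proteins, and none of the remaining risks looks large enough to justify changing the protocol.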